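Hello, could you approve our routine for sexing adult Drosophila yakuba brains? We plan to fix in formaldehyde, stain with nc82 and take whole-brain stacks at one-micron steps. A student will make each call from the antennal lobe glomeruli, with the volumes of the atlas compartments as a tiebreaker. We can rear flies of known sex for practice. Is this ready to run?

Your tiebreaker lumps a lot of tissue into each figure, and a big change in a minority then passes for a slight change throughout. Psychologists see this when people hunt for rewards after a demonstration. Hiding it makes a few copy every choice, failures included, for unknown reasons, and the group mean looks like general forgetting.

Your minority would be tracts of neuropil that cross atlas borders. Their compartments would look nearly alike, leaving the student with weaker evidence than the stacks contain. In melanogaster, such regions are about 40% larger in males, beat the glomeruli as cues, and allow essentially perfect calls from raw slices.

I can't promise that for yakuba, so add a pilot. Have the student compare known males and females at matching depths, looking first at the ring around the mushroom body peduncle, the arch over the central complex and their lateral junction, then at the pars intercerebralis. Test on fresh, coded brains, and make these the primary cues if the calls hold up.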